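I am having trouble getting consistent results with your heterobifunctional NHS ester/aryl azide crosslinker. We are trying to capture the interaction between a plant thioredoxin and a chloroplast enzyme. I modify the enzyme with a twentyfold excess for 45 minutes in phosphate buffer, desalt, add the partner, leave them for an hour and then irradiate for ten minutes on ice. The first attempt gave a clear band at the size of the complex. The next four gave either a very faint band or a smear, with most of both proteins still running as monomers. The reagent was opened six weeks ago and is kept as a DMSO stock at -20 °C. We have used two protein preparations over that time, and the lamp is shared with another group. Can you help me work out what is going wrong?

My best bet is that the NHS ester has hydrolyzed. DMSO absorbs water each time it is opened, which fits one good result followed by poor ones. Dissolve fresh solid in anhydrous DMSO just before use, warming the vial to room temperature before opening.

If that doesn't restore the band, check these in order:

- The protein preparations may differ. DTT and TCEP destroy aryl azides, while Tris and glycine consume the ester, so desalt both proteins first. If the thioredoxin needs reducing, desalt it immediately before use and cut the hour's incubation to 10 minutes, since its own thiols can also reduce the azide.
- The lamp setup may have changed. Simple phenyl azides need roughly 260 to 300 nm, and nitrophenyl azides 320 to 350 nm. Irradiate uncovered at a fixed distance of about 5 cm.
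- The smear may reflect excess labeling or UV damage. Try 5-, 10- and 20-fold reagent and 2, 5 and 10 minutes of irradiation.

For the quickest diagnosis, compare old and fresh reagent on both preparations at pH 7.5 under dim light, including no-UV and enzyme-only controls. Rescue by fresh reagent implicates the stock, failure of one preparation implicates the protein, and failure throughout suggests the lamp.

As a fallback, use a thioredoxin mutant lacking the resolving cysteine to trap the oxidized enzyme as a mixed disulfide, and run a nonreducing gel.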